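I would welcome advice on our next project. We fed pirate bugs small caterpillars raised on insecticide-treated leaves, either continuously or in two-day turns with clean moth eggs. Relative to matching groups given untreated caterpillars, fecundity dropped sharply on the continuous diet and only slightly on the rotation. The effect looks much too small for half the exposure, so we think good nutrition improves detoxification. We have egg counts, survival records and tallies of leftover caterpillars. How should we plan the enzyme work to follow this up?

Work through the leftover tallies before ordering enzyme kits. Your rotating bugs may have received nearer a sixth of the exposure than a half. A bug living on poor prey stays hungry and keeps attacking. One that has just had two days of eggs can largely wait for the next serving, and tends to take only about a third as many caterpillars. That alone could explain the mild effect.

1. Compare fecundity on eggs alone and untreated caterpillars alone. A large advantage for eggs makes this explanation likely.

2. Find B, the treated caterpillars eaten per two days on the continuous diet. Correct for predator deaths and for prey lost in predator-free dishes. Those blanks matter because treated larvae may die unaided.

3. Calculate the same figure for the rotation's caterpillar periods and divide by B to obtain r. Expect something near 0.3.

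4. Multiply r by f, the fraction of time caterpillars were offered. With 0.3 and 0.5, relative intake is 0.15. This approximates relative dose if both groups consume their victims equally completely.

5. Confirm r over several cycles, because the starting value has little evidence behind it outside one predator and pair of foods. Offer an equal surplus across treatments, count survivors at each change, and begin half the rotating replicates on each food.

6. Include each food alone, no prey, and eggs rotated with no prey. If the last does as well as eggs rotated with untreated caterpillars, the caterpillars contribute little nourishment.

Pursue detoxification if the harm is still smaller than the measured intake would explain, ideally by comparing the diets at matched ingested doses. Meanwhile, report continuous feeding as the worst case. Avoid calling the rotation safe, since even reduced intake can lower fecundity.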